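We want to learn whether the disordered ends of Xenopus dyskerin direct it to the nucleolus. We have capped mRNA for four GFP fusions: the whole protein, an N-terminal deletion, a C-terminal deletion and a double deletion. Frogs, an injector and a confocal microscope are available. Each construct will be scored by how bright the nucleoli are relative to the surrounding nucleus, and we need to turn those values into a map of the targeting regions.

Most people would inject all four into stage VI oocytes for the sake of their big nucleoli. To see why that fails, consider a simple model of the signal.

Let C be the concentration of free fusion in the nucleoplasm, pC its free concentration in the nucleolus, and B its bound concentration there. The measured ratio is R = p + B/C.

The fusion can bind only sites that become available after injection. Suppose existing sites, at concentration S, are full and release their occupants with rate constant k. Let N be the concentration of newly built sites, and f the tagged fraction of available protein. After time t, approximately,

B = f[S(1 − exp(−kt)) + N].

If exchange is fast, existing sites suffice. If both kt and N are near zero, B is near zero however good the targeting region, and wild type looks like a defective mutant. Extra mRNA raises C, but f cannot exceed one. The useful term to change is N, by choosing dividing cells.

Slow exchange is a plausible but unmeasured explanation. It fits the behavior of tagged dyskerin, which shows no detectable accumulation in oocyte nucleoli, unlike its partners Gar1 and Nhp2, yet accumulates in embryos. The procedure follows.

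1. Inject full-length mRNA into one- or two-cell embryos, with tagged Gar1 as a positive control. Start at 100–500 pg and find the lowest clearly visible dose.
2. Image about a day later, once gastrulation is over and nucleoli have formed.
3. In unwashed nuclei, calculate R = (nucleolus − background)/(nucleoplasm − background).
4. Proceed only if full-length R is clearly above one, since otherwise there is no targeting to lose.
5. Compare the deletions at similar expression, checking that they spare partner-binding sites. Mutate those sites separately.
6. For any mutant that loses enrichment, fuse a red version to an anti-GFP nanobody. Recruitment by GFP-fibrillarin shows that it can still enter the compartment.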